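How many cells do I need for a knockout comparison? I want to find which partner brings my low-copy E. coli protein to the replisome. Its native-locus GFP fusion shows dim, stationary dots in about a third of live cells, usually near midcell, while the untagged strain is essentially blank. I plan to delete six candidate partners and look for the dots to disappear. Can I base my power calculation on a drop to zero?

**Best answer:** No, because zero may be the wrong floor. Unfused GFP could give similar midcell dots in about 30% of cells despite a blank parent, leaving your knockouts nothing specific to remove. Results differ among labs, so check by expressing GFP alone from your gene's promoter and translation signals.

Base the calculation on your fusion's excess over that strain, using variation between independent experiments. Confirm that the excess vanishes in non-replicating cells, and find your detection limit with replisome subunits of known copy number. Without an excess, postpone the deletions, since binding is undetected at that limit.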